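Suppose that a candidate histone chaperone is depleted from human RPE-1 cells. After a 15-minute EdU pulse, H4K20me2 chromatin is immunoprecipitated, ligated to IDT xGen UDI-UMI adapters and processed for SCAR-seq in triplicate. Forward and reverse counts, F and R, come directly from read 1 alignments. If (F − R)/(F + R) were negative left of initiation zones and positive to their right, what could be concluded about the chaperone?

Any answer depends on a sign, and that sign depends on whether the read represents the captured molecule or its complement. When such a convention is mistaken, every measurement is mirrored together. The effect keeps its size and the replicates agree, so nothing looks wrong.

Here the captured molecule is the nascent strand, and the library preparation determines how it is read. By ordinary Y-adapter geometry, the profile would mean that parental histones favour the leading strand, suggesting that the chaperone normally serves the lagging one. If read 1 represents the complement, that argument puts the protein on the wrong side of the fork.

Complementary readout is exactly what is reported for SCAR-seq with xGen UDI-UMI adapters. The evidence is thin and the mechanism unexplained, but a change of species gives no reason to expect an exemption. The provisional conclusion is therefore a lagging-strand bias.

To settle it, multiply the score by −1, once, giving (R − F)/(R + F). Then take a sample whose bias is already known, such as H4K20me2 from MCM2-2A mouse stem cells, through the same adapters and pipeline. Its strong leading-strand bias should appear as negative scores left of initiation zones and positive scores to the right. If it appears mirrored, reverse the sign for all samples before assigning the chaperone to a strand.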